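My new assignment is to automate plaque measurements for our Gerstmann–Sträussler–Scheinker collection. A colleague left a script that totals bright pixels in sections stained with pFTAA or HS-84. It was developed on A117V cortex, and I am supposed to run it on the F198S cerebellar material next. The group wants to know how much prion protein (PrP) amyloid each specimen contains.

Before reusing this, I have to ask what those pixels represent. Working in A117V proves nothing about F198S, where both dyes can miss real amyloid cores and illuminate a halo, probably amyloid-β. The script could discard exactly what I want, even in tissue free of tau. I will request serial sections stained with thioflavin S, a mid-region PrP antibody and an amyloid-β antibody. My default input will be thioflavin-positive, PrP-positive cores with the halos trimmed away. Either original dye earns its place only by showing those same cores.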